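A hasty reader of a single-cell secretion assay counts every antibody-coated capture particle as holding a secreting cell. During loading, however, all the particles share one liquid. Antibody released in one can be caught in another, giving a silent cell a positive score.

Counting every red cell in a reporter root is a similar error. Part of the mCherry intended for the endoplasmic reticulum remains free and enters adjoining cells, mimicking weak expression. Each assay assumes an attachment between signal and source that can break.

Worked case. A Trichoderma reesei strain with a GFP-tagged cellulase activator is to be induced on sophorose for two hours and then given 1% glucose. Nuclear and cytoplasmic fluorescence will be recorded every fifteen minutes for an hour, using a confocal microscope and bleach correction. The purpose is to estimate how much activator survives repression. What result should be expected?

This estimate also depends on a signal staying attached, and detached signal inflates the apparent source. GFP corresponds to the antibody and the mCherry, while a nucleus depleted of activator corresponds to the falsely positive cell. Expect that much of the fluorescence may persist even if the activator is being lost. The size of the gap cannot be predicted.

Unlike the stray mCherry, the freed label may show no telltale distribution. GFP survives the activator's degradation and apparently crosses this fungus's nuclear envelope poorly, so steady nuclei and dark cytoplasm are compatible with a falling amount of factor.

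Each image therefore needs a sample frozen at the same moment, extracted cold with protease inhibitors, and analysed by anti-GFP Western blot. Load about 20 µg per lane and separate the fusion from free GFP, near 27 kDa. Estimate survival by dividing each loading-normalized full-length band by its value just before glucose was added.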